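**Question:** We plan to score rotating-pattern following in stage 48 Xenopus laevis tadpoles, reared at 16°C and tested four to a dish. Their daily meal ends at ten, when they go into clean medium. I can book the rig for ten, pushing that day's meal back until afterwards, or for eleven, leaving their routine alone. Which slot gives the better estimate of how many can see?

**Best answer:** Your score requires locomotion as well as vision, and an assay with two requirements rejects real positives that meet only one. T cell screens based on multiplication miss some cells that kill tumours perfectly well, possibly because dividing takes additional signals.

Your equivalent is a tadpole that sees the pattern and doesn't budge. That seems to be common after a meal, so the eleven o'clock slot would probably make sighted animals look blind.

Book ten, which gives about 24 hours without food. Make sure that the previous day's transfer leaves no suspended food, treat all groups alike, and feed as soon as testing ends. The interval is a rule of thumb, so try a few dishes first to confirm that most animals are swimming and healthy.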